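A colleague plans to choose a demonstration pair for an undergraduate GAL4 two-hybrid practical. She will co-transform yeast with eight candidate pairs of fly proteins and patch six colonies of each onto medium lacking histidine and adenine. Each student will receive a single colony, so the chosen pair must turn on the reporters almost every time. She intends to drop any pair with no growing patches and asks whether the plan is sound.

Six blank patches would be weak evidence that two proteins cannot bind, since some real partners activate these reporters in only 5–20% of colonies. That claim would call for about 100 colonies, scored separately beside empty-vector controls. Her practical, however, needs a pair that works for nearly every student. Such a pair would almost never fail six times running, and one that responds occasionally is useless to her even if it binds. She should go ahead with six, choosing a pair that responds throughout and has clean empty-vector controls.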